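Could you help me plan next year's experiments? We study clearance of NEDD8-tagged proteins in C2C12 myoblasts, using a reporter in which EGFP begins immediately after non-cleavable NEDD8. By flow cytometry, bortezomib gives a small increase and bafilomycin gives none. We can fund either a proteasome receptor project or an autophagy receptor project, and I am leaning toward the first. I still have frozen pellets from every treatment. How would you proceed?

Most people would start by dropping autophagy, but your flow data cannot justify that. With NEDD8 directly against its N-terminus, EGFP is close to dark in mammalian cells, and an entire clearance route can go undetected.

1. Blot your pellets for GFP now. A stronger band near 36 kDa after bafilomycin would keep autophagy in contention.

2. Remake the reporter with an eight-residue spacer at the junction. This is the essential change for either project, as it can restore the signal and retain rapid turnover.

3. Validate it in your myoblasts, since the fix has had little testing across hosts. Apply 10 µM MLN7243 for two to three hours to inhibit ubiquitin E1. Divide the resulting rise in mean fluorescence by the rise in band intensity, keeping detection linear. Run a proven fluorescent, destabilized GFP on that blot too. If yours is severalfold dimmer, revise the spacer or rely on blots.

4. Check its short lifetime by cycloheximide chase, then repeat both drugs with both readouts.

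Commit the funding once you know which treatments raise the protein itself.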